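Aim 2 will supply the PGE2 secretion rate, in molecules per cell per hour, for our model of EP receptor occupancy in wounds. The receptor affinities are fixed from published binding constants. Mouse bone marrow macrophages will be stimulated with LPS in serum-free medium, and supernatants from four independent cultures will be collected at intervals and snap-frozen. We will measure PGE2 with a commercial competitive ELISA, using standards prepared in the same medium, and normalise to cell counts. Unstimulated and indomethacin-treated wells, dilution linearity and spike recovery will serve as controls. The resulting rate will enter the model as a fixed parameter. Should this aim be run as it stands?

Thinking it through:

The model needs an absolute quantity. Because the receptor affinities are fixed, any multiplicative error in secretion passes into the predicted concentration and, below saturation, into occupancy.

Between cell and freezer, the losses seem modest. PGE2 is reasonably stable over hours in neutral medium, snap-freezing preserves it, and serial sampling will reveal any plateau from uptake or breakdown. Serum-free medium removes serum prostanoids and most protein binding. Matched standards and spike recovery address interference by the medium, and four cultures estimate biological scatter.

At the antibody, however, anything that displaces the tracer is counted as PGE2. Stimulated macrophages release a mixture of related lipids, including other prostaglandins and potentially isomers that closely resemble PGE2. These are absent from the standards, and a kit's cross-reactivity table covers only selected compounds. Unstimulated wells lack the induced products, while indomethacin suppresses the other cyclooxygenase products along with PGE2, so both controls could look perfect despite an inflated reading. A cross-reactant can also dilute approximately in parallel, and spike recovery shows only that added PGE2 is detected on top of the existing signal. Replication would reproduce any such bias, as it would an error in the kit standard.

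Thus none of the controls establishes that the immunoreactive material equals the true amount of PGE2. That would matter little for comparing treatments, but here it determines a parameter that the model cannot adjust. Overestimation is the likelier direction, though labs' results on this are mixed, and its size is uncertain and could be small.

The aim should run with one addition. Measure a subset of the same supernatants, spanning early and late times, by LC-MS/MS with a deuterated internal standard and chromatographic separation of PGE2 from PGD2. Fix the rate only after that comparison has confirmed or recalibrated the ELISA.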